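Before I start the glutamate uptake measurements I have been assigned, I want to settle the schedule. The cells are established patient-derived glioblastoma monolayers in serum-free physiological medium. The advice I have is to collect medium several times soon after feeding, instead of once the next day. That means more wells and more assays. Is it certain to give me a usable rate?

Yes, provided I catch a roughly straight decline well above the detection limit. The support is practical use, with no direct comparison against endpoints. Without it I risk measuring only supply, because these cultures consume their 100 µM or so in about 3 hours, probably leaving 21 hours nearly empty. Not every lab sees this, so I'll first test 0, 1, 3 and 24 hours, with matching cell-free wells. If ours clear it quickly, I'll use the earliest loss rate, subtract background loss, multiply by volume and divide by protein.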